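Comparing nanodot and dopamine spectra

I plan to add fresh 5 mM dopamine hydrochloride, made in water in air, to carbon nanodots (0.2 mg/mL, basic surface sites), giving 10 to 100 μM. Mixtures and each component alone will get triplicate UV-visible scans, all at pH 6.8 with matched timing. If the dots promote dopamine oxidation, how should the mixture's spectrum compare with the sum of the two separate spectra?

Air-saturated water holds roughly 250 μM oxygen, so dopamine could oxidise without any dots. However, the fresh hydrochloride stock is mildly acidic, and autoxidation at pH 6.8 is slow over minutes. The dopamine-only sample also shares the oxygen, pH and timing, so its background oxidation is already included in the sum. Matching the final pH likewise prevents the basic dots from acting simply by making the solution alkaline.

Oxygen is unlikely to run out. Converting 100 μM dopamine to aminochrome needs about 100 to 200 μM oxygen, and partial conversion needs much less. With an absorption coefficient of roughly 3,000 per molar per centimetre, 10% conversion at the top dose gives about 0.03 absorbance in a 1 cm cell. That is measurable, although the lowest doses may show little.

If the dots promote oxidation, the mixture should therefore absorb more than the summed spectra where the products absorb, with the excess growing with dopamine concentration and time. The likeliest features are aminochrome bands near 300 and 475 nm, possibly with a transient quinone contribution near 390 nm and later a broad tail from polymeric products. That excess can reasonably be credited to the dots, even if dissolved oxygen is the ultimate oxidant.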